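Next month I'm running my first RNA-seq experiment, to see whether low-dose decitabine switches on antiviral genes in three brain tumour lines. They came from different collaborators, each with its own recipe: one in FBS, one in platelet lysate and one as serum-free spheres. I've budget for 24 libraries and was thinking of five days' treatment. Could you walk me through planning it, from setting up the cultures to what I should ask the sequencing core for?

I'd run three lines, vehicle versus decitabine, with four independent repeats. Keep each line's medium and lot fixed, and compare treatment within lines, since medium and line are confounded.

- Platelet lysate can itself switch on antiviral genes, which could mask induction. Grow some of that line in 10% FBS for two or three passages, compare untreated IFIT1 and ISG15, and switch if FBS is clearly lower.
- Pilot 30, 100 and 300 nM, adding fresh drug daily because it degrades. Choose a dose that depletes DNMT1 while cells keep dividing.
- Check IFIT1 and ISG15 by qPCR at days five and eight, as induction can lag. If untreated levels are high, test another medium before sequencing.
- Seed to avoid confluence, keep spheres small, and harvest each pair together.
- Submit about 500 ng of DNase-treated RNA, ideally with RIN above 8.
- Request one batch of stranded, rRNA-depleted libraries, with 40 to 50 million 100-base read pairs each, to capture endogenous retroviruses too. Poly(A) selection is cheaper if only genes matter.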